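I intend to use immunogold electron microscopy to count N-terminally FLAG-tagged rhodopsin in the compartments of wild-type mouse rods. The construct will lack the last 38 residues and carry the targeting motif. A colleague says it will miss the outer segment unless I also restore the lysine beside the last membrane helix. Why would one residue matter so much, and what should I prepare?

The mechanism is unsettled. The lysine may seat the helix properly, as cytoplasmic basic residues help set topology, or it may provide spacing or context for motif binding. The effect itself is clear: in these rods, the motif alone leaves your truncation in the endoplasmic reticulum, while lysine plus motif delivers about a third.

Prepare the bare truncation, motif alone, a short lysine-containing native stub, and lysine plus motif. Estimate each one's outer segment share of gold labeling, and judge the motif by comparing the last two.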